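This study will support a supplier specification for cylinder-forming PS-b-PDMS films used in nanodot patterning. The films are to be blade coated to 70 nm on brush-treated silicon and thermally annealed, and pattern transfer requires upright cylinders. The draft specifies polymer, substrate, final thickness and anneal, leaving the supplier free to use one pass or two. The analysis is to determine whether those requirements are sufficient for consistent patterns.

The primary comparison will be between one 70 nm coat and two 35 nm coats. We will obtain a few films of each kind, verify that recoating largely preserves the first layer and confirm equal total thickness by ellipsometry. All films will be annealed together under the production conditions. Cross-sections will then be classified as vertical, horizontal or random through the film depth, with each film counted as one replicate.

Thickness and anneal alone are insufficient to specify cylinder-forming PS-b-PMMA on neutral substrates. There, dividing one coat into two makes otherwise random PMMA cylinders vertical and otherwise vertical polystyrene cylinders horizontal, and prolonged heating leaves both differences in place. Our own suspicion is that a slight boundary lets the coats begin ordering separately. We will not presume that PS-b-PDMS shares this behavior, or that two coats would be the better choice.

If the routes give matching structures, the specification will permit either for this recipe alone. If they differ reproducibly, it will require the number of coats that gives upright cylinders.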